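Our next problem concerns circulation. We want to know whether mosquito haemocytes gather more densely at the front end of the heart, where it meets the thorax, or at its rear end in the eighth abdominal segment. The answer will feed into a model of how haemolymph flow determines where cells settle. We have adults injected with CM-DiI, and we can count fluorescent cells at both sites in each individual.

Most people would cut off the abdomen, lay its dorsal wall flat and compare the two ends. Think about what that does at the front. The cut breaks flight muscle fibres, the broken fibres acquire CM-DiI, and their brightness masks the cells nearby. Nothing comparable happens at the rear. Your model could end up explaining a posterior preference that you made with your scissors.

Take both counts from the unopened mosquito instead. After labelling for 20 minutes at 27°C, immobilise it with cold and hold it on a slide, back towards the objective. Shift the wings, keep weight off the thorax, and promptly count through the cuticle within set boundaries. Divide each count by the area scored, and give those densities to the model.

You can test the bias yourselves by then dissecting the same individuals and subtracting the new counts from the old. Expect a loss in segment one and little change in segment eight. Before interpreting any remaining difference, ask whether depth or dark cuticle limits your view more at one end.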